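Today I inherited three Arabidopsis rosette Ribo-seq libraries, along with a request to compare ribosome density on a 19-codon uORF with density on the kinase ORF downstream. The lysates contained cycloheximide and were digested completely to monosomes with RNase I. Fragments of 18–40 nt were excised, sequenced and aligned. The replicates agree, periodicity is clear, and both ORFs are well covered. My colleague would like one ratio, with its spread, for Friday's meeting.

Is there any reason not to divide one density by the other?

That calculation can mislead when a library holds only fragments of about 27–36 nt. Ribosomes with a vacant A-site protect about 21–25 nt, even with cycloheximide present, and these short footprints can be enriched near start codons, and possibly at stops and in leaders. A tiny uORF would then probably lose proportionally more reads than its main ORF. The evidence comes mainly from one lab, and results elsewhere are mixed, so anyone with a narrow window should check the effect in their own material.

Our window was 18–40 nt. Both footprint classes are already in the alignments, so that loss did not occur. The ordinary calculation is right, and I will proceed as follows.

1. I will confirm the coordinates of both ORFs on the transcript isoform expressed in rosettes.
2. I will take the uniquely mapped footprints and assign P-sites, calibrating the offset for each read length as I always do.
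3. I will count the footprints in each ORF, using the same boundary rules for both.
4. I will divide each count by that ORF's length in codons.
5. I will divide the uORF density by the main-ORF density within each library. Sequencing depth cancels because both numbers come from the same sample.
6. I will plot coverage along the transcript to make sure that no stray pileup drives the answer.
7. I will report the mean and range of the three ratios, with the raw counts beside them.

The legend will give the digestion conditions and the size window, and it will describe the result as relative ribosome occupancy. No correction or new library is needed, so I can have the figure ready for Friday.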